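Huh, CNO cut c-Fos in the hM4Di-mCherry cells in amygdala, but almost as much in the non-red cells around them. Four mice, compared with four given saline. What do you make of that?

My best bet is a circuit effect: silencing excitatory neurons removes drive from their neighbors, which is quite plausible in basolateral amygdala. It fits less well in central amygdala or with an inhibitory promoter, and your two groups can't yet exclude an effect of CNO itself.

1. If it's the circuit, suppression should require hM4Di and be strongest around the injection. Check missed injections or an uninjected side, if you have them.

2. CNO converts back to clozapine, which can alter arousal and c-Fos, particularly at 5 to 10 mg/kg. A similar drop in distant, uninfected regions would point this way. Try 1 to 3 mg/kg, or low-dose deschloroclozapine.

3. Some non-red cells may express the receptor, since the membrane-bound fusion is hard to see in cell bodies. Stain spare sections for mCherry and recount blind, processing both groups together and treating each mouse as one observation.

The deciding experiment is mCherry-only and hM4Di mice, each given CNO or saline, ideally six to eight per group. Inject 30 minutes before the behavioral stimulus and perfuse 90 minutes after it. If c-Fos falls only with hM4Di plus CNO, the manipulation works, though you should describe it as regional suppression rather than selective silencing of the red cells.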